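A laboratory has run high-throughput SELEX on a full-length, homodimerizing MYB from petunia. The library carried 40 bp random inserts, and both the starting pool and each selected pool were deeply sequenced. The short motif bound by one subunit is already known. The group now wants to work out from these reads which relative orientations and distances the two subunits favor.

Selection enriches sequences according to affinity, which is proportional to exp(−ΔG/RT). For half-sites x and y in arrangement a, independent recognition gives

ΔG = E(x) + E(y) + C(a),

where E is the monomer binding energy and C is a coupling term. Since C ignores sequence, the best site contains two consensus copies. Pair counting rests on this assumption.

At gaps around 0–1 bp, however, neighboring subunits can change how bases are read, giving

ΔG = E(x) + E′(y) + C(a).

If E′ favors different bases from E, even the most abundant dimer site can lack a second consensus copy. Tight arrangements therefore cannot be called absent until their preferences have been estimated across the whole site.

To do that, find long enriched seeds without constraining either half. At each position, count reads matching the seed or its three substitutions, and normalize to obtain a matrix column. Allow several matrices per arrangement.

Scan reserved and shuffled reads, starting at p = 0.00001, and take the hit ratio. Then change the altered half's informative bases and rescan. If that half contributes, matches should fall sharply. Few drastic cases are established, so confirm by gel shift against a single-site probe.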